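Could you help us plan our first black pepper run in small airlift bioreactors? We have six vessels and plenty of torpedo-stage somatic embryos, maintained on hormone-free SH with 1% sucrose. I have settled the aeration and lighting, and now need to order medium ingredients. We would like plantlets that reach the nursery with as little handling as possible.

Fill the vessels with hormone-free liquid SH containing 3% glucose as the only sugar. In pepper, that choice largely determines whether roots can support the plant in soil. Glucose favors thick taproots, allowing potting straight from liquid with few deaths. Increasing your usual sucrose to 3% gives weak roots and costs about half the plantlets, even with an added charcoal passage. These expectations come from shaken flasks, so initially assign three vessels to each sugar and compare established plants per embryo loaded. Leave your maintenance medium unchanged.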